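The marker F4/80 is used to pick out macrophages, for instance to measure how many are dividing. In the brown fat of cold-exposed mice it also labels an expanding population of dendritic cells. These probably supply most of the division signal, for which the macrophages get the credit.

More generally, a label that is exclusive in familiar samples may be shared in new ones, and the measurement then pools different cells under one name.

**Exercise**

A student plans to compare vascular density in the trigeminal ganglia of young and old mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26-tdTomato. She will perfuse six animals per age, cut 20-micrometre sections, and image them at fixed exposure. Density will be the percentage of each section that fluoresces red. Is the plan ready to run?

**Solution**

Red fluorescence is her only definition of a vessel, just as F4/80 was the only definition of a macrophage. Any other red cells will inflate the area, and a change in their size could pass for vascular ageing.

Here suspicion falls on neurons. This driver recombines in nearly all sensory neurons of dorsal root and nodose ganglia, probably through passing embryonic promoter activity, while sparing sympathetic stellate neurons. The trigeminal ganglion is also sensory, although labelling there has not been established.

She therefore needs a pilot. She should stain trigeminal and dorsal root sections from several untreated adults for NeuN and CD31, and count the fraction of neurons that are red. Age-matched, reporter-negative littermates will control for autofluorescence. In the main experiment, she should define vessels by CD31 and tubular shape. If she needs a genetic label, Tie2-Cre spares dorsal root neurons, but it marks blood lineages and needs the same trigeminal check.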